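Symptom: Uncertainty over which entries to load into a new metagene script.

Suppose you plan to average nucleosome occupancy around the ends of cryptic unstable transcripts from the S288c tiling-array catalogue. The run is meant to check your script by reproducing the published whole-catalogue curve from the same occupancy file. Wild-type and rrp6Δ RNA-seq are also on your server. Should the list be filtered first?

Diagnosis: Filtering matters when the curve will be used to describe these transcripts as a class, because the minority not recovered by rrp6Δ RNA-seq contributes most of the mild 3′ dip. Your run only tests whether the script reproduces a known curve. That requires identical inputs, and removing entries would create a mismatch unrelated to your code.

Action: Load the complete catalogue and match the published windows and normalisation. Overlay the curves, expecting the dip in both. If they disagree, inspect strand handling and coordinate offsets. If they agree, accept the script.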